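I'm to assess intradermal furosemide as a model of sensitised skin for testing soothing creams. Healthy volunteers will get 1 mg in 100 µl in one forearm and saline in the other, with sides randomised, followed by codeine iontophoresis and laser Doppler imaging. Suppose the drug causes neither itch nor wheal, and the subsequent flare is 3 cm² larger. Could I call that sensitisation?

Arm differences are the obvious objection, but randomising sides deals with that bias. What bothers me is calling a treatment inactive because certain signs are missing. Signs with requirements of their own can fail while the activity carries on. In plant roots, a membrane lipid can soar without attracting its fluorescent sensor, possibly because native proteins bind it first.

Itch needs perception and a wheal needs leakage, so I could miss simple vasodilation, perhaps from unfelt nerve activation, and credit it to codeine.

Symptom-free skin can flare. Saline gives about 3 cm², and this dose can add 3–4 cm², enough to explain my entire result. Reports conflict, so I'll check with drug-only and saline-only sites, scanned at baseline and each minute on the same schedule. I'll consider sensitisation only if the drug's excess with codeine clearly exceeds its excess alone.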